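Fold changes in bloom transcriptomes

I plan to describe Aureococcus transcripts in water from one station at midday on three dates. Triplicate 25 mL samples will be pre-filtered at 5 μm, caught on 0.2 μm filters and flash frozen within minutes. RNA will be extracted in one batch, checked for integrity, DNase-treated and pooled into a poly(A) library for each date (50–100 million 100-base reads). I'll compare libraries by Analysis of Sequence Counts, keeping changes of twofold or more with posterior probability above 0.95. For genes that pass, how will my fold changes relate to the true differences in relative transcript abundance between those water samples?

I'm comparing each transcript's share of one library with its share of another, so I need to know what else differs between those libraries. Transcript length, GC content and poly(A) capture bias the counts, but they affect a given gene similarly on each date and should largely cancel. Matching the time of day, freezing quickly and checking integrity remove the obvious reasons they wouldn't.

Could a single library per date create differences through handling or depth? Depth is accounted for in the analysis, and counting noise is roughly 10% at 100 reads and 3% at 1,000. The model doesn't estimate extraction or library variation, but with pooled triplicates and one extraction batch, I'd expect that to be roughly tens of percent at most for well-expressed genes. It could push a true 1.8-fold change over the threshold, but would rarely manufacture a twofold change from nothing. Pooling does prevent estimating variation across the bay, but your question concerns these particular samples.

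The denominator is one thing that wouldn't automatically cancel. Poly(A) libraries include other small eukaryotes, so if Aureococcus fell from 60% to 20% of reads, scaling to all reads would make its unchanged genes look threefold lower. Using Aureococcus-assigned reads as the library total removes that effect, and I'd check that the bulk of genes centres near no change.

With that denominator, I expect your passing fold changes to have the right direction and to approximate the true differences in relative abundance. Analysis of Sequence Counts shrinks estimates towards no change, so well-counted genes should be close, while sparsely counted genes will tend to be understated or fail to pass. Values near the cutoff deserve the least confidence. The results describe shares of the Aureococcus mRNA pool in those samples, and don't give copies per cell.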